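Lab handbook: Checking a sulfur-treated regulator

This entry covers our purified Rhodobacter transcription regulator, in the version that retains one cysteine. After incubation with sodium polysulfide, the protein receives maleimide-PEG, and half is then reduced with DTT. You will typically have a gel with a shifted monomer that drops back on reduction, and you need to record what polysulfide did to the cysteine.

1. Reserve some treated protein before adding maleimide-PEG, because labeling can break sulfur bridges between subunits. Even an entirely dimeric sample can emerge as DTT-reversible PEGylated monomer.
2. Run this unlabeled aliquot beside the others on non-reducing SDS-PAGE, unboiled, to preserve crosslinks.
3. Calculate dimer/(dimer + monomer) from its band intensities, since labeled lanes can understate crosslinking.
4. Record a persulfide or longer chain if it is monomeric, and a probable sulfur bridge if its dimer disappears on labeling. The reversible shift alone supports sulfur incorporation but fits both forms.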